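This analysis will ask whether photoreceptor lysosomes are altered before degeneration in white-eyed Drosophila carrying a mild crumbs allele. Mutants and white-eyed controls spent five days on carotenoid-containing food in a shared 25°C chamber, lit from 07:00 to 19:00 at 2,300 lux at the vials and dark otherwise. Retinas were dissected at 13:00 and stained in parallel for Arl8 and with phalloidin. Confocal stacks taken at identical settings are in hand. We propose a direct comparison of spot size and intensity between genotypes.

Such a comparison can miss a real defect when flies have been housed at a few hundred lux, because the early crumbs phenotype depends on light. Constant darkness also removes the difference, as does continuous bright light, which makes controls form clusters. Our chamber supplied 2,300 lux with 12-hour nights, within the 2,100–2,500 lux range suited to this allele. The existing stacks can therefore be analysed as proposed, with no new exposure.

1. We will code the files so that measurements are made without knowledge of genotype.

2. As routine quality control, a second person will confirm that control Arl8 compartments lie in rows near the rhabdomere bases and that phalloidin shows intact mutant rhabdomeres. Any exclusions will be reported.

3. We will outline longitudinally oriented ommatidia in the phalloidin channel, so that Arl8 staining does not guide the selection. Sampled slices will be at least 1 µm apart.

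4. Within each outline, we will detect Arl8 spots at or above a threshold equal to the region's mean intensity plus five standard deviations.

5. We will average spot size and spot intensity for each stack and divide each value by the corresponding control mean from the same experiment. Spot number and aspect ratio will not be endpoints, because they do not separate these genotypes.

6. Stacks from one retina are not independent, so we will combine them into one value per fly for each endpoint. We will report the difference between genotypes with a 95% confidence interval.

Larger, brighter spots in intact mutant retinas will be read as a lysosomal change that precedes degeneration. If the genotypes are similar, we will report that no difference was detected under these conditions, using the interval to show how large an effect remains plausible. Neither outcome will establish whether degradation is impaired or what causes the later degeneration.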